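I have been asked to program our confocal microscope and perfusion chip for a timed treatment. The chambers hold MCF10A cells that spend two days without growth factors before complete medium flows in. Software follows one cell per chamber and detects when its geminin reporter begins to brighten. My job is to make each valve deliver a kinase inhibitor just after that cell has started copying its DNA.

I shouldn't open the valve at reporter onset. That signals APC/C-Cdh1 inactivation, which roughly matches the start of replication in cycling cells, but precedes detectable synthesis by about an hour in the first cycle after starvation. I would be dosing many cells too soon.

I'll provisionally schedule delivery for just after onset plus one hour. That figure has little replication behind it, so I'll check it on an untreated chip with the same detector, pulsing EdU, fixing immediately, and finding how long after onset median EdU clears G1 background for good.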